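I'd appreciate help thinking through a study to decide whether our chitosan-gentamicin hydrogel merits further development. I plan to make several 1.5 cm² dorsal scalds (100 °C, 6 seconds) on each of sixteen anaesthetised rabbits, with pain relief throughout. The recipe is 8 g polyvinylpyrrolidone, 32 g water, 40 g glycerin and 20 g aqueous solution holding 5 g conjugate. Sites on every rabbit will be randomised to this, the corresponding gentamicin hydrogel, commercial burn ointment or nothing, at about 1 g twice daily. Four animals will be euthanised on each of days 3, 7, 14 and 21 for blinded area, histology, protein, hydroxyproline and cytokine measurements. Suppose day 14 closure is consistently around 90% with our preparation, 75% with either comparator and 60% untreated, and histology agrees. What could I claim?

Let's start with what the base does by itself. Polyvinylpyrrolidone with 40% glycerin covers the wound and alters its hydration, so it could explain a good part of the 30-point advantage over no treatment. But we also have the corresponding gentamicin hydrogel, with the same base and dosing schedule on the same rabbits. To explain our 15-point lead there, the base would have to act very differently in the two arms, and any change the conjugate makes to the gel is part of the product we're testing.

Next, could treatment reach neighbouring sites? A gram is generous for 1.5 cm², so we should space and cover the wounds separately. Still, spread or absorbed gentamicin would tend to narrow the differences, so it is an unlikely source of our lead.

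We could therefore claim that the conjugate hydrogel improved day 14 closure of rabbit scalds by about 15 percentage points over both comparators and 30 over no treatment, with supporting histology. That rests on consistent comparisons within four rabbits, and it justifies further development. The claim belongs to the formulation as a whole, since crediting the chemical linkage itself would take a comparison with chitosan and gentamicin simply mixed.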